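A polymer scientist would naturally assume that poly(lactic acid) crystallized below 100 °C takes its disordered form, as the pure material does. With polyethylene glycol mixed in, it can take the ordered form instead. Using the disordered form's smaller melting heat as the reference then makes 30% crystallinity look like 39%.

A radiologist might likewise trust CT software to correct for patient size. The correction is built for iodine, whose attenuation ratio at two X-ray energies shifts more with size than calcium's does. Calcium is overcorrected, and the error's direction depends on the scan technique.

Both procedures mistake one material's properties for constants.

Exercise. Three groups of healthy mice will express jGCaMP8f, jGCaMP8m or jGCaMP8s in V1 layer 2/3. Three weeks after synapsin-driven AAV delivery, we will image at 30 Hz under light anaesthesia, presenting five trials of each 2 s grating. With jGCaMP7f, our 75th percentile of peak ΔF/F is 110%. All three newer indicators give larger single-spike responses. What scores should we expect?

Solution. The 110% belongs to one indicator, as the crystal rule belongs to pure polymer and the correction to iodine. Carrying it over would hide real differences among sensors, making one healthy group seem impaired and another hyperactive. As with CT technique, acquisition matters too, so single-spike rankings cannot supply the conversion.

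The factors must come from measurements at a matching stimulus and frame rate. For gratings at 30 Hz, they are about 0.4 for jGCaMP8f, 0.85 for jGCaMP8m and 1.9 for jGCaMP8s. This rate misses fast-decaying peaks, and reduced build-up during spike trains probably contributes as well.

Keeping the analysis unchanged, expect roughly 45%, 95% and 210%, respectively. Treat these as approximate centres, derive normal limits from each group's per-animal scores, and remeasure the factors if the stimulus or frame rate changes.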